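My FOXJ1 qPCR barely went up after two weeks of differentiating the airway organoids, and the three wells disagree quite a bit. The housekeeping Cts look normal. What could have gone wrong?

Most likely the organoids differentiated weakly and unevenly. Two weeks is early for some donors, and crowded domes or leftover expansion medium can hold individual wells back. Look for beating at 37 °C in any remaining wells, or stain for acetylated tubulin. Few cilia would point to the culture, while plenty would point to the measurement.

If cilia are scarce, use early passage cells, seed evenly and wash well when switching to fresh differentiation medium. Add 10 µM DAPT if you don't already, feed every other day and sample at days 0, 14, 21 and 28. Pooling two or three domes per sample reduces the scatter.

If cilia are plentiful, check the raw FOXJ1 Cts. Some expansion media allow ciliation, so an already low day 0 Ct could explain a small fold change. Undifferentiated basal cells make a better baseline.

Normal housekeeping Cts also don't rule out a poor FOXJ1 assay. Values above about 32 get noisy, and disagreement between technical replicates suggests too little template or a pipetting problem. Rerun your cDNA alongside a well ciliated sample and a no-RT control, check the melt curves and replace the primers if the positive control fails. Adding TP63 and MUC5AC will show whether the cells stayed basal or became secretory.

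If the next batch also stalls, try the same cells at air-liquid interface.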